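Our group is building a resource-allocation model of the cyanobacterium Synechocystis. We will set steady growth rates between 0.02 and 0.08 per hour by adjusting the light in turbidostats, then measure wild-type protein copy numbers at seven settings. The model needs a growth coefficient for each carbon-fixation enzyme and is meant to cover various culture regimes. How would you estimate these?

I would first find out whether the coefficients survive a change of dataset. In E. coli and B. subtilis they frequently do not, with around a third to a half of genes lacking a stable sign. The same has not been established for Synechocystis, but fitting only your light series would leave you no way to tell.

1. Assemble independent wild-type, steady-state proteomes, covering as many conditions as you can. Each dataset's fastest growth should be at least twice its slowest.
2. Use common gene identifiers, and divide each protein's copies by the sample total.
3. Regress the natural log of that fraction on growth rate within each dataset, recording slope k and standard error SE.
4. Compare every enzyme's signs and range of slopes. This is the step that matters most.
5. If the model needs one value, use Σ(k/SE²)/Σ(1/SE²) for enzymes measured in most datasets, checking that no small dataset dominates through chance precision.

Document that value as a weighted average, which is not known to predict new regimes. Adopt coefficients that agree, regard those with one source as unconfirmed, and report each dataset's value wherever they conflict.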